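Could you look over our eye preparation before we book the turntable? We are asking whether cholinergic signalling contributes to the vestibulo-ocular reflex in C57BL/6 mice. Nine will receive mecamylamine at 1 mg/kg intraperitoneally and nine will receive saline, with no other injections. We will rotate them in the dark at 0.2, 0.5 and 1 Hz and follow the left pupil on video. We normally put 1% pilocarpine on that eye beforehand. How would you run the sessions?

Keep your usual pilocarpine. It falls short when an animal has a systemic muscarinic antagonist, such as scopolamine, blocking the iris sphincter receptors on which the drop acts. That is when you would add brimonidine/timolol to weaken the dilator. Mecamylamine, however, is a nicotinic antagonist. It can widen the pupil by interrupting ganglionic transmission, but pilocarpine acts directly on the muscle, downstream of that block.

Give both groups the same drop at the same interval after injection, and wick off the excess. Once the pupil has constricted, turn off the lights and confirm that its whole outline stays visible as the eye moves. Record its diameter and allow for that in the calibration, since the groups may still differ in pupil size.

Then run your three frequencies on the same timetable for all animals, keeping an eye on alertness and temperature. Divide eye amplitude by table amplitude to obtain gain, and compare the groups at each frequency. Extra drops would only bring a needless risk of sedation and a slowed heart.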